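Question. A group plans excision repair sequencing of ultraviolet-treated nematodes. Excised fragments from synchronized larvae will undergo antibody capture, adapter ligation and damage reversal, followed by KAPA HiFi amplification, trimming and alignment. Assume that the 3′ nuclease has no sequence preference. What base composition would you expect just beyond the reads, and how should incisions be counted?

Model answer. The observed molecules are products of a reaction presumed to have one outcome. If it also acts on other susceptible material, the population appears more varied than it was. Thus copper and zinc added back to the enzyme SOD1 restore activity while apparently also generating oxidized protein, which activity assays miss.

The susceptible material here is DNA that escaped 3′ ligation. KAPA HiFi can amplify it, probably through priming on insert bases identical to the adapter's start. Once trimmed off, those bases are assigned to the flank. Even an indifferent nuclease could therefore seem to favour that triplet and to cut unusually near the lesion.

For nematodes, this prediction needs testing. Group reads by length, and compare the frequency of the adapter's first three bases immediately downstream with chance. Mispriming should give the greatest excess in short reads. If it appears, reject matching reads across all lengths, because a size cutoff cannot separate them from genuine ones. Apply the same exclusion to background sites before counting incisions.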